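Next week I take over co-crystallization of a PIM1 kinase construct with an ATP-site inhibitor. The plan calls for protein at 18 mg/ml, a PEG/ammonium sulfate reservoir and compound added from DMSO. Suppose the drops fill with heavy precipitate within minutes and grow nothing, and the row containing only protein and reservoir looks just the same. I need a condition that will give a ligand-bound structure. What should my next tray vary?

My first thought is the stock solvent. Human CK2α1 with inhibitor 108600 gives heavy precipitate in this sort of drop when the compound comes from DMSO, yet crystallizes when it comes from a Cremophor EL, ethanol and PEG 400 mixture. If my trouble appeared only on adding the stock, that mixture would be the first thing to try.

But the row with just protein and reservoir is equally bad, and it contains neither inhibitor nor DMSO. Changing the stock can't repair a drop that fails without it. I need to work on the basic condition, most likely by lowering the supersaturation.

I'll spin the protein and set a ligand-free grid at 6, 9, 12 and 18 mg/ml, against the present PEG concentration and three lower ones. Salt, pH and temperature will stay fixed. I'll look straight away, the next morning and through the week. Once a condition gives crystals, I'll add the inhibitor from the existing DMSO stock. The concentration grid goes first.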